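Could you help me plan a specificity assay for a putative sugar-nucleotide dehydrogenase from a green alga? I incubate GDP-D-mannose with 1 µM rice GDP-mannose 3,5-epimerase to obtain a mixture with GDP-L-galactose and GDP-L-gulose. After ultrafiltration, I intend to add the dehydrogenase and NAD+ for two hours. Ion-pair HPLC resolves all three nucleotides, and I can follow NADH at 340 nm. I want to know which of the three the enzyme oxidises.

The natural first move is to compare chromatograms before and after the reaction and call every diminished peak a substrate. However, ultrafiltration can leave active epimerase, which would feed the other two isomers into the one being oxidised.

Very little is needed. Below saturation, a non-substrate can drain with a half-life as short as 0.69/((kcat/Km) × [epimerase]). Supposing 1% of your epimerase passes and its kcat/Km is 100,000 per molar per second, that is about 12 minutes in a two-hour assay. These figures are illustrative. Carryover has been inferred in one system, and its frequency is unknown, so test your own preparation.

First, and most importantly, supplement the filtrate with fresh GDP-D-mannose and incubate for two hours without dehydrogenase. Look for growth of the other two peaks. Unsupplemented filtrate cannot show this, as it has already equilibrated.

Second, if they grow, remove the epimerase chromatographically, confirm that the nucleotides are intact and repeat that test. Also run a dehydrogenase reaction with epimerase deliberately restored. Peaks whose loss accelerates are probably drained through another isomer.

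Third, sample at, say, 1, 5, 15, 45 and 120 minutes, and identify the products. Three falling peaks with one product suggest interconversion, provided products neither comigrate nor lose the stereocentres that distinguish them. Be equally wary if product still accumulates once its supposed precursor is gone.

Fourth, assign each product using simpler inputs. Begin with untreated GDP-D-mannose, which may itself be the substrate. Purify the other two or, if they decompose, generate a subset with a more selective epimerase if one is available.

Fifth, reconcile nucleotide loss with product and NADH formation, allowing for the reaction's stoichiometry. Include a tube without dehydrogenase, because breakdown to GDP also shrinks peaks.

If the filtrate is inactive, and neither buffer nor dehydrogenase preparation interconverts the isomers, depletion with matching products establishes acceptance. Otherwise, claim only that at least one is oxidised, and calculate no relative specificity constants.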